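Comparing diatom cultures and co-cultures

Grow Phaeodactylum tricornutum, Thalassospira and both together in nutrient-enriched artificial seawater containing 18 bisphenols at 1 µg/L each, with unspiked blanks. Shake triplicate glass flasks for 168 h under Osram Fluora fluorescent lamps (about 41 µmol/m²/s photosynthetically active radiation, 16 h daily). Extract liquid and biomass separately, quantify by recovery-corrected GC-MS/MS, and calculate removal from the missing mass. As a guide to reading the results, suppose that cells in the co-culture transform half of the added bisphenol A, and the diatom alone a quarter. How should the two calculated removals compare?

I need to know whether anything besides transformation makes bisphenol A go missing differently in the two cultures. Sorption to cells could differ, but the biomass is extracted, so that parent compound is still counted. Extraction efficiency could differ too, but correcting recovery in each matrix handles that.

What about a week of light? Unspiked blanks wouldn't reveal photolysis, and a shared loss wouldn't cancel in a ratio: ten extra percentage points would give 60% against 35%. However, bisphenol A absorbs mainly below 300 nm, while these modest lamps emit mostly blue and red light, and the glass cuts short ultraviolet further. Nitrate, iron or algal exudates could sensitise some breakdown, perhaps unequally between cultures, but with so little ultraviolet I would roughly expect a few points at most, against a 25-point difference. A spiked sterile flask would measure the medium's contribution, which could matter more for less stable bisphenols in the mixture.

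I expect calculated removals of about 50% for the co-culture and 25% for the diatom alone, so roughly twice as much in the co-culture. Those figures represent transformation of the parent compound, including any conjugation, and need not mean mineralisation.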